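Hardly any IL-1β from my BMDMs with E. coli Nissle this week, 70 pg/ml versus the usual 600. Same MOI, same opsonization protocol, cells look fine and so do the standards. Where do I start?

Start with weak priming or a poorly responsive BMDM batch, then the bacterial culture. Suspect the opsonizing serum too, especially if the aliquot or lot changed. Complement loses activity with repeated thawing or time in the fridge, so uptake can fall with an identical protocol. That may not explain your drop, since IL-1β doesn't always follow uptake and opsonization can even lower it.

First, measure TNF in this week's supernatants alongside a good run, if you saved one. Low TNF points to weak stimulation or poor cells, while normal TNF points towards inflammasome activation or possibly uptake.

Then run one plate comparing bacteria with the current serum, a fresh aliquot and no serum. Include a control given 100 ng/ml LPS for three to four hours followed by 10 µM nigericin for an hour, and plate the inoculum for CFU.

If fresh serum restores the response, switch to single-use aliquots kept at minus 80°C. If nigericin works but all the bacterial wells stay low, restreak Nissle from the frozen stock and match your usual growth phase and aeration, checking the counts because OD can hide a low live dose. If nigericin fails too, try fresh LPS and another marrow batch, and check for new FBS or M-CSF lots.

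Run an old positive supernatant on the same ELISA, and start fresh marrow now so you don't lose a week if it is the cells.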